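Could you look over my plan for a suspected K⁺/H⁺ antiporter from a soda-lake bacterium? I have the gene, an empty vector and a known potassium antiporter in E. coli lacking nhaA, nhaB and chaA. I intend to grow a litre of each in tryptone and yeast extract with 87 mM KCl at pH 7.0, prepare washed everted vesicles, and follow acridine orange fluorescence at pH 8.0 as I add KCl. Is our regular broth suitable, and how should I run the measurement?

Your regular broth is suitable. Its KCl causes trouble when the readout is alkaline growth, because extra potassium lets the host grow at pH 8.0 without a cloned antiporter, and compensating with pH 8.5 can stop true positives. For that assay, one omits KCl and reads growth at pH 8.0 after 24 hours. Your cells grow at pH 7.0 simply to provide membranes, and you measure proton movement directly, so go ahead as planned.

1. Grow all three strains in the same broth, with the antibiotic and any inducer your vector requires. Harvest them at similar densities in late exponential phase.
2. Wash and resuspend the cells in cold Tris buffer containing choline chloride and sucrose, with no sodium or potassium salts.
3. Break them in a French press. Clear the debris at low speed, then pellet the vesicles at about 100,000 × g for an hour. Wash them in the same buffer and measure their protein content.
4. Put equal amounts of vesicle protein into choline-based assay buffer at pH 8.0, containing magnesium and acridine orange.
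5. Start respiration with Tris-lactate. The fluorescence will fall as the vesicle interior acidifies. Wait for a steady level.
6. Add sodium-free KCl and record the recovery of fluorescence. The purity matters because a sodium antiporter could respond to contamination.
7. Finish with ammonium chloride to collapse the remaining gradient. Calculate percent dequenching as 100 times the fluorescence recovered after KCl, divided by the fluorescence lost after lactate.
8. Repeat with independent vesicle preparations.

All preparations should quench well, and the known antiporter should respond to KCl. Reproducible dequenching above the empty-vector level then supports K⁺/H⁺ antiport by your protein.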